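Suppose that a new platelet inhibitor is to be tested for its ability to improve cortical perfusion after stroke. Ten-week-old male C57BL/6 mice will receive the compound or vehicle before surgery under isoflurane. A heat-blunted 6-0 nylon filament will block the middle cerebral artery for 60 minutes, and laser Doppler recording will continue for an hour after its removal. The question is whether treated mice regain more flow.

The filament here is bare nylon, after which flow returns unaided to roughly 85% of baseline. Even an effective inhibitor may therefore look inactive. Collagen coating holds recovery to about a third of baseline, a deficit that is at least partly preventable: prior cathepsin G inhibition reduces it, although platelet inhibitors may not. Dip the blunted filament repeatedly in 1 mg/ml collagen suspension and air-dry it, depositing about 5 µg. Use coated filaments in both groups, and plan animal care for infarcts about twice as large.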